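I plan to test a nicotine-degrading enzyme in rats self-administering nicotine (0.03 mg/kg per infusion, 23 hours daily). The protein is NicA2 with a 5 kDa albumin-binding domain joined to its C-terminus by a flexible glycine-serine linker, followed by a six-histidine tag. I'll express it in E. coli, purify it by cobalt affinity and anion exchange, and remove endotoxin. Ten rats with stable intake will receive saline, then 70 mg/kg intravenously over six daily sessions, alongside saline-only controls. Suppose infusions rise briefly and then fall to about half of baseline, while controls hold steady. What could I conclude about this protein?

I first check whether the enzyme could keep up. At about 58 kDa, 70 mg/kg supplies 1.2 µmol/kg, against 0.19 µmol/kg of nicotine per infusion. At roughly one turnover every few minutes, it could clear an infusion in about a minute and far exceed daily intake. Some nicotine will still reach the brain on first pass. Albumin is in large excess and should keep the fusion circulating between sessions, while antibodies are unlikely to matter much within six days.

Could the rats simply feel ill from the protein or its products? That would have to halve responding, yet endotoxin has been removed and only about a milligram per kilogram of product forms daily. Sickness also explains the initial rise poorly, whereas rats commonly try harder when a reward weakens and then give up. Food intake and body weight would be a useful check.

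I would conclude that the fusion reduces established nicotine self-administration by about half at this dose, most likely by degrading nicotine and weakening its reinforcement, producing compensation followed by partial extinction. The remaining responding could reflect habit, cues or residual nicotine, so it doesn't mean that only half the nicotine is destroyed. Longer-term efficacy and the binding domain's specific contribution remain untested.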